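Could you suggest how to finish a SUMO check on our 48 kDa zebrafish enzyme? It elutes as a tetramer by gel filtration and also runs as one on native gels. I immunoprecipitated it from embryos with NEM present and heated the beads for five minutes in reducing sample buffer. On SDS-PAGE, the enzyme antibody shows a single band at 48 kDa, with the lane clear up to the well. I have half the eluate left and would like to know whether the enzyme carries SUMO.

Run the remaining eluate as prepared and probe for SUMO, alongside a control immunoprecipitation and a SUMO-positive sample. Oligomers can hide epitopes on a blot when they survive SDS, and those need prolonged incubation in 2× SDS loading buffer to release monomers. Your tetramer already falls completely to 48 kDa with routine preparation, so extra heating would only risk damage. Look about 15–20 kDa higher per SUMO, check a longer enzyme exposure for a matching band, and confirm any candidate with SUMO protease. If only the positive control appears, report no detectable SUMOylation.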